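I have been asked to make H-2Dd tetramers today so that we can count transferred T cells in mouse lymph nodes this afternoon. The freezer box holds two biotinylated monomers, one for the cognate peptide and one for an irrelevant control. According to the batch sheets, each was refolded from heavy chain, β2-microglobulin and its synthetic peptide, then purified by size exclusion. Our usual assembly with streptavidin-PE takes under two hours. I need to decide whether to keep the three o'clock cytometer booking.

Is there anything here that needs to sit until tomorrow? H-2Dd does need overnight loading when it starts out empty and bound to the chaperone TAPBPR. In that form it takes up even a strong binder slowly, so a short incubation leaves chaperone on the tetramer, where washing cannot shift it, and staining suffers.

These monomers, though, folded around their final peptides from the start. They have never met TAPBPR, and their grooves are already occupied. The only reaction left is biotin binding to streptavidin, which is fast. An extra night with peptide would have no chaperone to displace.

I will thaw both monomers on ice and spin out any aggregates. For every four moles of monomer I will add one mole of streptavidin-PE, split into ten portions about ten minutes apart, keeping the tubes cold and dark. Then I will titrate on spare donor T cells, as I would for any fresh batch, and stain the lymph node samples with matched concentrations of cognate and control tetramer. The booking stands.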